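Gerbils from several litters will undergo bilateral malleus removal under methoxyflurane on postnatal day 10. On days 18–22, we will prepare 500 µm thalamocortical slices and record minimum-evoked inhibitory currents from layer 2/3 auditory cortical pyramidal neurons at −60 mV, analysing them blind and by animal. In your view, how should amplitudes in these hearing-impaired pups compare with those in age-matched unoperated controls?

Removing the malleus on day 10 attenuates sound from around hearing onset while leaving the cochlea intact. Cortical inhibitory synapses normally mature over the following days in an activity-dependent way. Since minimal stimulation samples roughly one inhibitory connection at a time, deprivation should show up as weaker individual inputs.

Only the operated pups receive methoxyflurane, so it's worth asking what else that does. It enhances GABA-A receptor function, lingers in fat and releases fluoride during metabolism, and prolonged anaesthesia in neonates can disturb synaptic development. But you record 8–12 days later, well after any direct receptor action should have ended. To explain a substantial amplitude change, one brief exposure would need a lasting effect comparable to more than a week of continuous deprivation. That is unlikely in pups that recover promptly and gain weight normally, although anaesthetised shams would formally separate the two.

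The recording conditions matter too. Current at −60 mV depends on the chloride reversal potential, and hearing loss can alter chloride handling, so a smaller current need not mean a smaller conductance. In whole-cell recording, however, the pipette largely sets chloride near the soma. With the same internal solution and a driving force of several tens of millivolts, a residual shift of a few millivolts would be a minor contribution. With glutamatergic transmission blocked as usual, altered excitatory recruitment of interneurons would not enter the comparison either.

I'd expect minimum-evoked inhibitory currents to be smaller in the hearing-impaired pups, as a rough estimate by a third to a half, with overlap between individual cells but lower animal means. The likeliest reading is that reduced auditory experience has prevented inhibitory connections from reaching their normal strength. Amplitude alone won't tell you how much of that is presynaptic or postsynaptic.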